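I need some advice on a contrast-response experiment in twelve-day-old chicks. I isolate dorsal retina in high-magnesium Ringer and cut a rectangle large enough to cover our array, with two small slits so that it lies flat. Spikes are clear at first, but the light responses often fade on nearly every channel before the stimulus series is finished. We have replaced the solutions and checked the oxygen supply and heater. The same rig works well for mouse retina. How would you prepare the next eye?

I would replace the slit rectangle with a rounded piece that has never folded. Your fading could be spreading depression, a depolarising wave that minor injury can start in bird retina. It covers a few millimetres per minute, so damage at the edge can silence the middle. Corners tend to set it off even in high magnesium, and slits add further injury.

1. Under infrared light, in oxygenated, high-magnesium Ringer, open the eye with as few cuts as you can. Halve it dorsoventrally and remove the vitreous.
2. Take a full-thickness slab about 4 mm square from the central dorsal region, clear of the pecten, optic disc and area centralis.
3. Put it ganglion-cell-side down on filter paper, and touch the paper briefly to absorbent tissue. Note any folds as the retina flattens.
4. Peel away the sclera, choroid and pigment epithelium, then resubmerge the paper and release the retina.
5. **Cut a piece about 2–3 mm across from an area that never folded.** If that leaves some electrodes uncovered, accept the loss, because including a fold puts every channel at risk.
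6. **Round off all corners before moving it.** Make no slits or notches, and draw its orientation instead.
7. Transfer it on a spoon, holding the margin with forceps to stop it swirling. In the chamber, cut away the grip marks without creating new corners.
8. Brush it into place with the ganglion cells down. Wick off the fluid, and add Ringer on top the moment the tissue meets air.
9. Give it about 30 minutes to attach, and perfuse with normal-magnesium Ringer at 37 °C.

Repeat a standard flash between contrast blocks, and look for a milky front moving through the tissue. If you see one, inspect its starting point for a corner, fold or grip mark, and fix that next time. This check matters because the advice on shape comes from practical observation, and its effect has not been separated from those of magnesium and gentle handling.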